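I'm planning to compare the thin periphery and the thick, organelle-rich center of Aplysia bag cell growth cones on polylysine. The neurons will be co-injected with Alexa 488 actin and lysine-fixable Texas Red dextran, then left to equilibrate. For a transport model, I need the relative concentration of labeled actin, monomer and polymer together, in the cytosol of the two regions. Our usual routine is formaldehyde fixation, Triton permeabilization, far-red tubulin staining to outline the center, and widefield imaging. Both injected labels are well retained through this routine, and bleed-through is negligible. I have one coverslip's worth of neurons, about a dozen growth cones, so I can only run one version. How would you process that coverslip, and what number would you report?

The center will look brighter simply because it is thicker, while its organelles take up space that actin cannot enter. Injected dextran is excluded from those same organelles, so it reports the cytosolic volume under each pixel. That points toward your usual routine, followed by dividing actin by dextran.

If that ratio gave your model the wrong number, the likeliest culprit would be Triton. Washing out monomer would leave you measuring mostly filaments, and losing dextran unevenly would distort the denominator. But you already know that both labels are well retained. Skipping permeabilization would sacrifice your tubulin boundary to avoid a problem you don't appear to have.

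Fixation might also flatten the center or shift actin between monomer and polymer. Flattening leaves the amount of each label in a region essentially unchanged, and Alexa 488 reports both forms of actin, so neither worries me much. Dense meshwork could exclude some dextran and inflate the peripheral ratio, but its pores are generally larger than these tracers, so I expect a modest effect.

Widefield blur affects both channels similarly and should matter mainly where the bright center meets the thin periphery. With bleed-through negligible, the remaining weak point is the faint peripheral dextran signal, where a small background error becomes a large ratio error.

I would therefore fix, permeabilize, stain tubulin and image as usual. Take care to subtract nearby cell-free background in each channel, and draw the regions a little back from their shared boundary. For each growth cone, divide summed actin by summed dextran in the periphery, then divide that by the same quantity for the center. Report the geometric mean of those dozen values with a confidence interval, treating cones from one neuron as related observations. A value of one means equal concentrations of labeled actin in the dextran-accessible cytosol, and a higher value means peripheral enrichment. I am fairly confident this is the number your model needs.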